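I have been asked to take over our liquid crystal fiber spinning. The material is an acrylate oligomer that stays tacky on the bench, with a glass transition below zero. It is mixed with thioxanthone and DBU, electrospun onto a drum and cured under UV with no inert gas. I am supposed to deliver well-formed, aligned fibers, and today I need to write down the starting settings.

My instinct is to chill the drum so nothing slumps. But what actually stops the slumping? Only gelation does, and cold could delay it. With oxygen hindering the reaction, warmth may gain me more in cure speed than it costs in relaxation. I will measure the uncured clearing point and, provided it is comfortably higher, start with the surface near 50 °C. That figure is no proven optimum, so I will also spin without heat, wash both samples in dichloromethane, and check shape by electron microscopy and alignment under polarized light.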